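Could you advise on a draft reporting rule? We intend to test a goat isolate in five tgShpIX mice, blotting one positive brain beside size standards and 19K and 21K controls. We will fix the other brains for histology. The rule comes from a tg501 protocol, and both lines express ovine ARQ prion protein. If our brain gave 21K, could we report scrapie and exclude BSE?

Misjudging a small size difference is the familiar concern, but your adjacent controls take care of that.

What troubles me is extending a claim of exclusivity beyond where it was tested, because exceptions sit in the unsampled places. One mouse gene-deletion tool looks confined to brown fat until a wider survey finds it active in a tiny brain structure.

Your unsampled place is tgShpIX, and you could clear a goat that had BSE. Reference goat BSE gives only 19K in tg501, but 21K in very roughly a sixth of positive tgShpIX brains. Nobody has established why.

Keep unfixed tissue from every brain and blot each one. Add ovine VRQ and bovine PrP mice, with references, and compare transmission efficiencies. A value lower in VRQ than in both other lines flags BSE. Exclude it only when that comparison and the blots both favour scrapie.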